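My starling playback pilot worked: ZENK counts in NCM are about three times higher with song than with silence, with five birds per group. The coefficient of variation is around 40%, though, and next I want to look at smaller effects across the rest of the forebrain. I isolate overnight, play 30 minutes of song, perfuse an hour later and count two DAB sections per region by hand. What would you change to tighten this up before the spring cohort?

I'd control for movement first, then sample more tissue and add birds. Song can set birds hopping even in darkness, and movement induces ZENK around the song nuclei and in somatosensory areas, which could pass for small auditory effects.

A 40% CV is ordinary for ZENK, but at that level a 50% increase needs roughly 15 usable birds per group for 80% power. How many starlings stay still is uncertain, so film some playbacks now: if half do, double the playback group.

1. Score singing and movement blind, from an hour before playback. Restrict the main comparison to awake, nonsinging, nearly still birds, setting one cutoff from resting controls before counting. Report exclusions and analyze movers separately.
2. Count five or six evenly spaced sections per region, in both hemispheres, anchored to landmarks. ZENK varies considerably across NCM, so position matters.
3. Automate counts in QuPath, blind to treatment, and report cells per square millimeter. Validate against your hand counts.
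4. Balance groups across staining runs, with one antibody lot, fixed DAB timing and reference sections in every run.
5. Standardize sex, photoperiod, time of day and song familiarity, especially as reproductive state changes in spring.
6. Name a few primary regions beforehand and use a mixed model with bird as a random effect, correcting the remaining comparisons for false discovery rate.

Keep your isolation and timing, which already work.

Before spring, count extra sections from the pilot brains, if you have them, and compare variation within and between birds. If the CV drops substantially, denser sampling will pay off. If it barely moves and staining batch doesn't explain it, the variation is probably biological, so run fewer treatments with more birds in each.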